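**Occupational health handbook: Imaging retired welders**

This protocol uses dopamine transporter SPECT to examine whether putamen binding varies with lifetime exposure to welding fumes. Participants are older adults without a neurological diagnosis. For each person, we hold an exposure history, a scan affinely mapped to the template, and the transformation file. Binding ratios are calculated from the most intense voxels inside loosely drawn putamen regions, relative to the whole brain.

1. Obtain DET, the determinant of the affine from native to template millimeters. It measures how much the scan was enlarged.
2. Use the top round((10,000 mm³ / voxel volume) × DET^0.6) voxels in each region. Natural striatal size tracks approximately intracranial volume^0.4, leaving mapped size proportional to DET^0.6. With one count for everybody, small-headed workers would contribute only their hottest tissue and read too high.
3. Plot normal scans' ratios against DET before analyzing exposure. Validation is limited, so look for a weaker upward trend than unscaled counts give.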